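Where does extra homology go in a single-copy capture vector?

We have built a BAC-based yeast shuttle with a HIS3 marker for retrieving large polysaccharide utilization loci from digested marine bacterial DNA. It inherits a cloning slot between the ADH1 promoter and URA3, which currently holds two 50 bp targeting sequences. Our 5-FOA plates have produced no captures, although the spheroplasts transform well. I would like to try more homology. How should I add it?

Most people would lengthen the sequences in the slot, but URA3 expression tolerates only about 130 bp there. Abandoning 5-FOA instead lets empty, reclosed vector dominate. Your BAC backbone changes neither problem.

Reduce the slot to a short linker with a unique restriction site. Put about 1 kb of the locus's left boundary before the promoter and 1 kb of its right boundary after URA3, both in genomic orientation, and cut the linker. Reclosure rebuilds a working cassette, which is lethal on 5-FOA, whereas recombination through the recessed arms swaps it for your locus.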